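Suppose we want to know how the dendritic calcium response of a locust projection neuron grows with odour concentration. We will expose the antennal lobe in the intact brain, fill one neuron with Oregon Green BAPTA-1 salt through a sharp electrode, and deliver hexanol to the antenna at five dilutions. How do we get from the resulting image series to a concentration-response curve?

Begin with where the light comes from. The brightness of a dendrite is a background term plus the amount of active dye in view multiplied by its brightness per molecule, which rises with calcium binding. With almost no active dye in the cytosol, the trace stays flat whatever calcium does.

That matters when cultured migratory locust neurons are bathed in acetoxymethyl (AM) ester dyes, several of which give little usable signal. There, one starts with Cal-520 AM and checks it with an ionophore. Here, however, the electrode puts active dye directly into the cell. AM loading is bypassed, and injected Oregon Green BAPTA-1 gives usable signals in these neurons, so the ordinary calculation follows.

1. Align the frames and outline the dendrite, so that each measurement comes from the same piece of cell.
2. Remove the additive term by subtracting the brightness of nearby unfilled tissue. Call the remainder F(t). It is approximately N × b(t), where N is the amount of dye and b is its average detected brightness per molecule.
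3. Average the frames before the odour to obtain F0 = N × b0.
4. Calculate ΔF/F0 = (F(t) − F0)/F0. Provided N is steady during the trial, it cancels, leaving (b(t) − b0)/b0, which follows calcium.
5. Use recordings without a stimulus to assess bleaching, and correct for it if needed.
6. Average ΔF/F0 over a fixed window after odour onset, and subtract the corresponding value for solvent alone.
7. Repeat the dilutions in shuffled order, allowing recovery between puffs, and plot the mean response against log concentration. Label the axis as fluorescence change, since dye binding saturates at high calcium.

Fill the neuron with Oregon Green BAPTA-1 as planned and build the curve from these values.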